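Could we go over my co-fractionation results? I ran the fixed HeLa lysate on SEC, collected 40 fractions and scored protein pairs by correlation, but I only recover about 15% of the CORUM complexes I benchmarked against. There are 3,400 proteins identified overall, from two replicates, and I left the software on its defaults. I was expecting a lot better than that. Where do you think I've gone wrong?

I'd suspect the benchmarking and scoring first. With 3,400 proteins, much of CORUM is undetectable, so 15% may be reasonable. Recalculate using only nonredundant human complexes with at least three subunits quantified.

Then plot the proteasome, CCT and a few missed complexes in each replicate. If subunits co-elute, fix the scoring, since correlation across 40 fractions produces many chance matches. Align the replicates, exclude void and monomer peaks, and try EPIC or PrInCE at about 50% precision on held-out complexes.

If subunits instead pile up in the void, reduce fixation or use a wider-pore column. If they run as monomers, increase fixation and avoid heating before SEC. Complexes in or facing the mitochondrial matrix may fall apart in SDS even after heavy fixation, so if only those are monomeric, check them by native SEC instead. If the profiles are just sparse or noisy, DIA or a third replicate is the best use of further instrument time.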